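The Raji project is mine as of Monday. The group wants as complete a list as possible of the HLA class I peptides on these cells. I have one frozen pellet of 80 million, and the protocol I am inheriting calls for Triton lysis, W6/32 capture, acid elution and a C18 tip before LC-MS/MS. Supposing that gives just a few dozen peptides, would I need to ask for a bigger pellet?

A peptide reaches my list only if it ionizes and gets selected for fragmentation. Detergents and polymers come through C18, coelute with peptides and interfere at both stages. A few dozen identifications could therefore conceal hundreds more.

I need hydrophilic interaction cleanup on polyhydroxyethyl aspartamide (PHEA), which retains peptides and removes those contaminants. For heavily contaminated cell-line preparations, it gives about threefold more identifications than C18.

I will pack 10 µl PHEA over glass fiber, spinning at 350g for 1 minute. My binding solvent is 90% acetonitrile with 20 mM ammonium formate, pH 3. I will rinse with 100 µl each of 0.5% formic acid, binding solvent, 200 mM ammonium formate and water, then equilibrate twice with binding solvent. The dried peptides go into 10 µl of 200 mM ammonium formate, followed by 90 µl acetonitrile. After loading, I will wash with 100 µl binding solvent and elute twice with 100 µl of 50% acetonitrile, 0.2% acetic acid.

I am replacing the C18 step with PHEA and using the pellet I have.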